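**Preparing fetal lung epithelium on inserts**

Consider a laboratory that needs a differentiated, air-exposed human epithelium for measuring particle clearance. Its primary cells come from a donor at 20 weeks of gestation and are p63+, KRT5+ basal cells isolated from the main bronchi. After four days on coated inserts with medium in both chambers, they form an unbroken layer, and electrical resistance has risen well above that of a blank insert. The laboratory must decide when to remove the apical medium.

Rising resistance and an unbroken layer appear when dividing cells cover the membrane and seal their junctions. These observations show that the sheet can hold back basal medium. Whether it is ready for air also depends on which cells must develop next.

In primary fetal alveolar cultures grown in small-molecule medium, HTII-280+ type II cells accumulate after closure and do so better submerged. Those cultures benefit from 7–14 days under liquid before lifting. The cells here, however, are bronchial basal cells. They give rise to ciliated and secretory cells, whose differentiation is favored by air, and there is no type II population to wait for.

The laboratory should therefore lift now, as usual. Aspirate the apical medium, supply airway differentiation medium from below, and replace it every two to three days. Check that the surface stays free of leaked medium, and rinse away mucus with warm buffered saline as it builds up. Allow roughly three to four weeks, then confirm beating cilia and mucus production before measuring clearance.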